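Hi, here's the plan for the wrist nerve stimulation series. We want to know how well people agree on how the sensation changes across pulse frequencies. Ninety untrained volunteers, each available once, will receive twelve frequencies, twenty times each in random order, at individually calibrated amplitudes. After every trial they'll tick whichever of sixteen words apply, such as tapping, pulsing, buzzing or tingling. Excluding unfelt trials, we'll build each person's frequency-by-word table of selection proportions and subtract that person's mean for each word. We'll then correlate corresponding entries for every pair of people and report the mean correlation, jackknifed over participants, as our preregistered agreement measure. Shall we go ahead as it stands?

Your correlation will be high when two people increase and decrease their use of the same words at the same frequencies. A low value could mean that their sensations change differently, but it could also come from noisy proportions or from different names for the same sensation.

Noise looks manageable. With twenty trials, a proportion has a standard error of at most about 0.11, somewhat more after exclusions, which is small beside a clear shift from tapping to buzzing. Random order keeps adaptation and fatigue from tracking frequency, and excluding unfelt trials prevents shared detection failures from creating agreement. Perceived strength may rise with frequency despite calibration, but that is part of how the sensation changes.

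Naming is harder to dismiss. Suppose two volunteers feel exactly the same transition, but one goes from tapping to buzzing and the other from pulsing to tingling. Their changes fall in different columns, so their correlation is near zero. Subtracting each word's mean removes a general fondness for that word, but it doesn't align synonyms. With untrained people choosing among sixteen overlapping terms, some of this is very likely. Ninety participants and a jackknife would simply give you a precise estimate of a quantity that mixes vocabulary with perception.

As it stands, you risk substantially understating agreement about the sensation, so I would amend the preregistration before starting, while leaving the sessions unchanged. For each person, calculate the distances between their word profiles for all 66 pairs of frequencies, then correlate those distances between people and jackknife as planned. The two volunteers above would now agree, because they distinguish the same frequencies to the same degree. Make that your primary measure of agreement on the pattern of change, and report the original correlation as agreement on the words used to describe it.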